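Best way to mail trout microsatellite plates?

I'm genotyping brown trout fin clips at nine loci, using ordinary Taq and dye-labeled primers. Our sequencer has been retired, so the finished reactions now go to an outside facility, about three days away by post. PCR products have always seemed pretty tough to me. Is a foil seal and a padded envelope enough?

The DNA will survive, but so will the Taq. After the usual A-tailing, it can attach one more untemplated base. Within days at room temperature, a susceptible allele may become a single tidy peak one base too long. Cold packs only slow this, and primer tails meant to improve adenylation can aggravate it.

Add EDTA to about 3 mM right after cycling, or freeze immediately and ship on dry ice. Your loci may be unaffected, so include a few untreated duplicates, mailed at ambient temperature, and compare their sizes with the protected ones.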